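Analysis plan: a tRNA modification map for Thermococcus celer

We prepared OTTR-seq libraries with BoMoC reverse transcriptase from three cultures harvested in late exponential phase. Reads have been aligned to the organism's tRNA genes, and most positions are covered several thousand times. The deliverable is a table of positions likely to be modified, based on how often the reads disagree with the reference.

High-confidence calls will require misincorporation **above 10% at G or C, or above 5% at A or U**, with adjusted p < 0.05.

A flat 5% rule would be too permissive because apparently unmodified G and C often exceed it. Background also varies between sites, so at our depth the noisier ones will pass even a base-specific test. These systematic errors will recur in all three cultures.

1. Exclude precursor reads and divide non-reference counts k by coverage n.
2. Set background t to the 75th percentile of rates for each reference base.
3. Compute p = BetaCDF(t; k + 1, n − k + 1) and apply Benjamini–Hochberg adjustment.
4. Apply the cutoffs, listing weaker significant sites separately as moderate-confidence.
5. Remove recurring artifacts near strong modifications or in short repeats, using patterns from mapped tRNAs. Adjacency alone will not justify removal.

The cutoffs are empirical and lack an independently measured error rate. We will plot each base's rates on a log scale, raise any cutoff that much of the background exceeds, and confirm recovery of m¹G37 and m¹I57.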